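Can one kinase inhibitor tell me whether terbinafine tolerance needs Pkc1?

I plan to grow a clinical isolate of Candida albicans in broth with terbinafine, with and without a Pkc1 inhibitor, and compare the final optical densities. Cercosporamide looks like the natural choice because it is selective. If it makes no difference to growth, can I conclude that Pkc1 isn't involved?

Best answer: The partner drug is terbinafine, and that changes which inhibitor you should choose. In a clinical C. albicans isolate in YPD, cercosporamide enhances fluconazole and fenpropimorph but not terbinafine, although all three block ergosterol synthesis. Staurosporine enhances all three, and deleting PKC1 makes laboratory strains hypersensitive to terbinafine. Your design could therefore dismiss a kinase that matters.

Use 37.5 ng/mL staurosporine with 2 µg/mL terbinafine in YPD, and read OD600 after 48 hours at 30°C. Include vehicle, terbinafine-only and staurosporine-only wells. Divide growth in the combination by growth in staurosporine alone, and compare that with terbinafine alone divided by vehicle. A smaller fraction with staurosporine indicates sensitization beyond the inhibitor's own toxicity.

Follow-up: Is that certain to settle it?

Reply: The conditions work in the one isolate where the disagreement is known, though yours may behave differently. Staurosporine also inhibits many kinases, so enhancement supports a role for Pkc1 without proving it. Start with staurosporine, then delete and restore PKC1 for a firm attribution.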